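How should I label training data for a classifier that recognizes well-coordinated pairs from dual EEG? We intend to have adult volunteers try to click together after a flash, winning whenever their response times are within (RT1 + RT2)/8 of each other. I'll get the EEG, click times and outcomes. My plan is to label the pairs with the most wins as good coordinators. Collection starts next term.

Those labels could give you a classifier that detects response pace while you call it coordination. Pairs who click as fast as they can often win, and pairs who hold back get a larger margin even with no improvement in their gap.

The picture varies from lab to lab, so pilot first and plot raw gaps against response times, marking the wins. Score racers against racers from other sessions to estimate what speed achieves without adjustment to that partner.

If racing is widespread and often wins, try replacing each RT under 1.6 s with (exp(RT) − 1)/2.5, in seconds, in the margin only. Tell volunteers that fast clicks make winning harder, but hide the formula and breakpoint. Then repeat the pilot, because this has been used with men in dual fMRI and isn't established to curb racing there or with EEG. Otherwise, keep your rule.

Neither rule removes the slow pairs' advantage, and small gaps alone don't prove coordination. Drop the win-only labels, and describe each pair by gap and response time together before training anything.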